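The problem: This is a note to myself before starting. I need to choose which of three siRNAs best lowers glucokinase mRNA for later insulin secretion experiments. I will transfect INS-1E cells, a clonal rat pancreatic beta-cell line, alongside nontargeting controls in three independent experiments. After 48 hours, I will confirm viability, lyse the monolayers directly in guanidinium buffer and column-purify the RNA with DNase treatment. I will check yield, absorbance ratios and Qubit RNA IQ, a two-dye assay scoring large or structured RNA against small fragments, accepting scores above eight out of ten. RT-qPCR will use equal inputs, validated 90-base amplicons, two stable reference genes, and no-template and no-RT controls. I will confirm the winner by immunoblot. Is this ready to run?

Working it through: What could make an siRNA look best without its really lowering glucokinase mRNA the most? Toxicity could, if sick cells lost transcripts generally. But I am checking viability, comparing with nontargeting controls and normalizing equal inputs to two stable references. A lucky transfection is unlikely to favor the same siRNA across three independent experiments.

RNA quality deserves a closer look. The IQ score reflects dye binding to large or structured RNA, so partly broken RNA might still score well. For that to mislead me, though, there would need to be substantial damage that differed between treatments. The pancreas is notorious for RNase, but I know that comes from acinar tissue, and these are clonal beta cells lysed directly in guanidinium. My 90-base amplicons also tolerate moderate fragmentation, and the references would absorb much of any general loss. An electrophoretic integrity check is very unlikely to change my choice.

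Could the assay hide a good knockdown? Genomic DNA would add signal, but DNase and the no-RT controls address it, while the no-template controls cover contaminated reagents. A cleaved transcript might linger and still amplify, understating one siRNA's effect. Such fragments are usually cleared quickly, however, and the likely cost would be passing over one effective reagent for another. The immunoblot will show independently whether my chosen siRNA lowers the protein, which is what the later work requires.

An off-target effect might lower glucokinase indirectly, but direct silencing is much the likelier explanation for a strong drop caused by a matching siRNA. Whether a later secretion change is specific to glucokinase is a question for that experiment, and it does not affect this ranking. If two siRNAs turn out indistinguishable, either is a reasonable choice to take to the blot.

None of these alternatives gives me a credible route to a bad decision that the design leaves open. I am confident it is ready, so I will run it as written, pick the siRNA with the strongest consistent reduction and preserved viability, and confirm it by immunoblot.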